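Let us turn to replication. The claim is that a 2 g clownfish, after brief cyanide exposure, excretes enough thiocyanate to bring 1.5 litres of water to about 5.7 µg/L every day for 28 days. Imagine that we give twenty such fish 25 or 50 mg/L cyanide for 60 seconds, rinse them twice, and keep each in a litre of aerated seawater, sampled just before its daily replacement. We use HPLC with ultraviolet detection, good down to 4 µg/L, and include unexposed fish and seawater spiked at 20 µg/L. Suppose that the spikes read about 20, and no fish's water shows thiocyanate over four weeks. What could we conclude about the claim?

Let's first put the claim into our volume. A concentration of 5.7 µg/L in 1.5 litres means about 8.6 µg a day, so our single litre should reach 8.6 µg/L. Could a 4 µg/L limit miss that? We would need to lose more than half the signal, in every fish on every day. The spikes read true, and although they are above the expected level, the stated working range covers it. An occasional miss is possible, but uniform misses are not credible for fish of comparable size.

Now we follow the material through each step, looking for that twofold loss. The dip can lose hydrogen cyanide to air, but a freshly prepared bath will not lose much in a minute, and we have two doses. The rinses remove external cyanide, not what has been absorbed. Aeration cannot strip the thiocyanate anion, and container walls, tubing and airstones have little hold on it in concentrated salt. Ordinary lighting does little to it. Seawater salts could interfere with the ultraviolet measurement, but the spikes cover that. Ozone or bleach residues could oxidise it, but would be unexpected in water fit for fish and should affect the spikes too. Microbes from the fish and food are unlikely to remove most of it from the first day onwards in water replaced daily. Finally, we sample before replacement, when accumulation is greatest.

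We can also check the claim's arithmetic. Over 28 days it requires about 240 µg of thiocyanate, or 107 µg of cyanide. A 2 g fish would have to absorb roughly 54 mg/kg, far above a plausibly survivable dose.

We can conclude that the claim fails to replicate and that excretion at the claimed rate is contradicted under these conditions. Our fish released less than about 4 µg a day, although smaller amounts remain possible.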